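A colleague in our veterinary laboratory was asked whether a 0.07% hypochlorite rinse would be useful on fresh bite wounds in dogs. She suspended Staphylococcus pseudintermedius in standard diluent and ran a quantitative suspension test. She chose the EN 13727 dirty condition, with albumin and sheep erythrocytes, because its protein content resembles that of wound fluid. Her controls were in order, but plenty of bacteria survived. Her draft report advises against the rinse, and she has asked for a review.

The conclusion should wait for a repeat with a different organic load. For dilute chlorine, composition matters more than total protein. Erythrocytes probably quench chlorine too strongly, and the dirty load can hide a couple of logs of killing. Low albumin alone can overstate killing by several logs, probably because it lacks exudate's chlorine-consuming protein fragments. The remedy is to supply peptides, keep albumin low and omit the red cells.

1. Prepare sterile broth with 15 g/L casein peptone, 5 g/L soy peptone and 5 g/L sodium chloride at pH 7.2.
2. Suspend the bacteria in it. This is the essential change, since standard diluent has only 1 g/L peptone.
3. Mix 1 mL of suspension with 1 mL of 3 g/L bovine serum albumin and hold for two minutes.
4. Add 8 mL of rinse, giving 2 g/L peptone and 0.3 g/L albumin.
5. Neutralize samples at 1, 5 and 15 minutes and count survivors, since killing may merely be delayed.
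6. Run the clean and dirty loads alongside to show how load-sensitive the rinse is.

Support for this recipe is narrow and concerns acute human exudate, so she should check it against canine fluid if possible. Pooled, centrifuged, sterile-filtered exudate replaces the albumin volume for volume, with the bacteria in standard diluent. She should keep acute and chronic pools separate and record any dilution during collection.

Using conditions that give partial killing, she should subtract each exudate log reduction from its paired artificial-load value and plot the differences against the pair means. A positive mean difference indicates overstated efficacy. The report needs its confidence interval and the limits of agreement, which are the mean ± 1.96 standard deviations. A wide interval containing zero does not establish equivalence.

Finally, the report should state that the recipe is unvalidated for undiluted exudate, biofilms and bites that are still bleeding.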